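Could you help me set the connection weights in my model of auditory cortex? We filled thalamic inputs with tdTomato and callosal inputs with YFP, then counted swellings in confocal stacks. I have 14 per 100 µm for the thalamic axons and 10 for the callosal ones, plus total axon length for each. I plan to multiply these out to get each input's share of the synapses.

Your ranking could reverse, because fills show non-synaptic swellings and hide synapses between swellings. Anywhere from very few swellings to a third or more may lack synapses. Findings vary between labs, and whether pathway or method is responsible is untested, so avoid a shared correction.

Check each input with correlated electron microscopy. Multiply its swelling density by the fraction of swellings that are synaptic, then divide by the fraction of presynaptic sites detected optically. Until then, label your densities as raw and run the model across stated ranges of both fractions, varied independently for each input.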